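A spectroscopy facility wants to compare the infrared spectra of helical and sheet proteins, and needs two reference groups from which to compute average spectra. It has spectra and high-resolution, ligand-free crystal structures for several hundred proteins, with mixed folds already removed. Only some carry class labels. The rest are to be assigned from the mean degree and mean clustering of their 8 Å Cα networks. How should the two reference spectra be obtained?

Every misassigned protein blends one reference spectrum into the other, so the grouping comes first. Clustering arises from triples of mutually close residues. Coiled backbones produce these within about 5.5 Å, whereas extended ones mostly need longer links. Hence 8 Å blurs the classes, while 5.0 Å strips triangles from both. Recompute both averages across 5.0–8.5 Å, finely below 6 Å, retaining chain neighbours. Fit logistic regressions to labelled proteins, choose the distance on training data, and confirm it on withheld families. Only then assign the remainder and average each group's spectra.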